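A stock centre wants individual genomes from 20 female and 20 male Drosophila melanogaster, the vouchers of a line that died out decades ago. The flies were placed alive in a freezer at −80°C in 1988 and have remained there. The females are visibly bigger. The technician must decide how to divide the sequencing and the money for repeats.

Most people would start with equal reads per fly and one shared reserve. Here that is right.

Usable DNA equals starting DNA times the fraction surviving. In tiny insects dried on pins, survival seems to dominate, possibly because bigger bodies stay moist and decay longer. Females then yield most weak libraries, while a century-old 1 mg male can sequence well. Reports of this are mixed.

These flies were frozen alive, so there was no slow drying to lower the surviving fraction. Divide reads evenly, check both sexes in a shallow run, and top up whichever libraries need it.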